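A reagent that cannot reach its target makes that target seem scarce. In magnetic resonance of fungal walls, a dissolved radical is used to boost the signal. Soaking can achieve nothing where grinding succeeds, probably because the wall polymers are so tightly packed.

Similarly, rat brain vessels heavily wrapped by astrocytes often stain poorly for collagen IV, possibly because antibodies are obstructed. Outlining vessels with that stain omits the best-covered stretches. In both cases, structure seems to govern detection.

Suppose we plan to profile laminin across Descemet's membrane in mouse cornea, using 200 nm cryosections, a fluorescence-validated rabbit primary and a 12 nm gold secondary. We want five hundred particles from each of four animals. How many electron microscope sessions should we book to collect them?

The booking depends on a large probe entering compact material, where exclusion would depress the count. Gold corresponds to the radical, and corneal matrix to the wall, so sessions could yield nearly empty images. Grinding, however, would destroy our map.

In kidney basement membrane, gold secondaries can label sparsely despite good fluorescence, probably through poor penetration, and a bridging antibody helps. Cornea needs its own pilot. Follow the primary with unconjugated goat anti-rabbit for two to three hours, then gold anti-goat at 1:15 for two hours. Compare with two-layer, no-primary and no-bridge sections, and, if bridging improves specific labelling, book from the bridged count per length of membrane.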